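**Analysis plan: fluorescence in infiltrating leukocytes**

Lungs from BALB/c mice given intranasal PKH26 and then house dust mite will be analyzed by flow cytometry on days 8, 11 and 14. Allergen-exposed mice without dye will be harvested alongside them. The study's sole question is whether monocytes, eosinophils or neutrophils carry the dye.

We will select live, single, CD45-positive cells and identify monocytes, eosinophils and neutrophils by their lineage markers before displaying PKH26. Each population's cutoff will come from the matching cells in dye-free mice harvested that day. For every animal, we will report the positive percentage and positive count of each cell type. We expect all three to remain essentially negative.

Examining only these cells becomes misleading when their negativity is used to claim that the label is confined to macrophages. In this model, the CD11b-positive dendritic cell gate acquires a passing signal during the challenge week, so a residency study must examine that gate too.

Our question concerns only the three populations being measured directly. Whatever appears among dendritic cells, it does not change whether a monocyte, eosinophil or neutrophil is labeled, and no extra dendritic cell analysis is needed.

We will run the three-population analysis as planned and state the conclusion for those cell types on the sampled days.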